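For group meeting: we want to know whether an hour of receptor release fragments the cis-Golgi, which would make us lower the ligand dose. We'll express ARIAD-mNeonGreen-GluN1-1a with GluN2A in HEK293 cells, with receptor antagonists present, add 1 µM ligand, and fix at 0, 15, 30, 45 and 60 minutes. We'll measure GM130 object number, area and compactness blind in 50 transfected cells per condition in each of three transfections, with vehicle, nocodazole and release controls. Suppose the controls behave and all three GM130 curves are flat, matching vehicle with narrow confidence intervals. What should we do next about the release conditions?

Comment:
Flat curves would be uninformative if the receptor had never left the ER, because an unloaded Golgi has no reason to change. That deserves a thought with GluN1-1a, which carries its own retention signal in addition to the engineered aggregation domains. But we are supplying GluN2A to allow assembly and export, and our release controls have behaved in this scenario. We can therefore take it that the cargo was mobilised.

We might also see nothing if the compact Golgi of a HEK293 cell hid fragmentation from our segmentation, or if transfection had already scattered it in the vehicle group. The nocodazole response answers both, since it shows there was organised structure to lose and that our measurements register its loss. Nocodazole is a strong perturbation, admittedly, but narrow intervals on number, area and compactness across three transfections leave little room for a milder effect worth changing the dose over.

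Could the affected cells have disappeared before we counted them? Functional NMDA receptors can kill HEK293 cells, leaving healthy survivors on the coverslip. We have antagonists present to prevent that, though, and surface delivery comes after passage through the Golgi. For selective loss to explain the result, cells would have to fragment and detach so quickly that we caught no intermediate stage at any time point, which is hard to credit.

Timing offers a similarly narrow escape. The Golgi would need to break up and completely reassemble between samples fifteen minutes apart, in near synchrony across cells with different expression levels. Export is spread out enough that we should catch some of them in the act. Changes confined to the trans-Golgi, or appearing after several hours, could go unseen, but our decision concerns the cis-Golgi during the first hour, and GM130 reports on that compartment.

We can be confident, then, that release causes no meaningful cis-Golgi fragmentation under these conditions. We'll keep the ligand at 1 µM and go ahead with the one-hour release experiments as designed.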